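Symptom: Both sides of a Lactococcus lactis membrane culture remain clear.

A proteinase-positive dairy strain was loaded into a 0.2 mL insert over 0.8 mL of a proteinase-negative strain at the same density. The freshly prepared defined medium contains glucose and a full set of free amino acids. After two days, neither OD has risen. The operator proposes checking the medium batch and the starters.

Action: Go ahead with those checks. Non-producers can drag down a shared culture when its food must first be released by an enzyme. Free amino acids remove that dependence, so competition for digestion products does not explain this failure.

Verify pH, vitamin additions and incubator temperature, and plate the starters for viability. Because strains and systems differ, grow each strain alone in both the new medium and a proven batch. Remake the medium if only the new batch fails, or replace the starters if both fail under correct incubation. Then repeat the original layout.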